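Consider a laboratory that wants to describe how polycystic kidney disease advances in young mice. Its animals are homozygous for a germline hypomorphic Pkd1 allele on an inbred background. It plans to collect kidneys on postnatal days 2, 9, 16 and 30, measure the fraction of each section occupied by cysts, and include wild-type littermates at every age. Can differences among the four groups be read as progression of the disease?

An age comparison requires that the groups carry the same genetic lesion. That requirement can fail when the lesion is made after birth with CreERT2. Following a single tamoxifen injection to the nursing mother, measured kidney deletion of Pkd1 is some 20–30% for induction in the first two days, but only about 1% for induction on days 8–10. In such experiments one induces early for substantial deletion and measures the locus for every induction day, allowing for 1% or less beyond the first week. Each estimate is confirmed with a calibrated junction assay, since the copy ratios behind those figures treat any surviving excised circles as intact alleles.

Here the allele is inherited. Every cell has carried it since conception, and the four ages are simply collection dates. There is no induced deletion to differ among groups, so the ordinary design is sound.

1. Genotype the pups and assign mutants and wild-type littermates to collection ages in advance. Draw each age from several litters and balance the sexes.
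2. Record body and kidney weights, then fix and process all kidneys alike.
3. Cut sections in a consistent plane that includes cortex, medulla and papilla, and stain them with hematoxylin and eosin.
4. Score coded images with a fixed rule for what counts as a cyst. The cystic index is 100 × cyst area / total section area, with the renal pelvis excluded. The wild-type sections show how much normal lumen to expect at each age.
5. Average the sections to obtain one value per mouse, and model that value against age and genotype, allowing for litter. Record any deaths before scheduled collection.

The laboratory should collect the four groups as planned and interpret the change in cyst burden as disease progression.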